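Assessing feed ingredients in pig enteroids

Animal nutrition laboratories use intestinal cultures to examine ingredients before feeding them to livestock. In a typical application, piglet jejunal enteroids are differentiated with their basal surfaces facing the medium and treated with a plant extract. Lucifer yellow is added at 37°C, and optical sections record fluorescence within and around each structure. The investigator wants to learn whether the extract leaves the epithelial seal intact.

In this geometry, apical efflux discharges into a closed cavity. Lucifer yellow can therefore build up behind sound junctions, probably through BCRP, and an exclusion score would condemn healthy tissue. The evidence comes from limited human material and findings elsewhere are mixed, so first establish whether untreated pig lumens become brighter than the bath. If they stay dark and fill with EDTA, exclusion remains suitable.

Where dye accumulates, measure how well it is held. Confirm polarity by staining and set apart thin-walled, stem-like structures. Load with 100 µM dye to a plateau, initially allowing 30 minutes. Track about 40 enteroids for 90 minutes in medium containing calcium, dividing each lumen-to-bath ratio by its value at the end of loading. Finish with 30 minutes of EDTA in excess of divalent cations. Sound enteroids load, hold steady and then dim. Untreated and chelated populations define the pass mark, while failure to load is inconclusive.

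Plant compounds can inhibit BCRP, so compare loading with a Ko143-inhibited sample. Following the signal in dye-free medium also exposes modest leaks that pumping conceals.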